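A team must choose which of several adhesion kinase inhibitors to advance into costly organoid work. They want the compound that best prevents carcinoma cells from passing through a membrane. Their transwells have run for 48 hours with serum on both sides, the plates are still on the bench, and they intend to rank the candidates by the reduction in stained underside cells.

Each stained cell results from two events: crossing, then staying attached. If N cells cross and a fraction f fall off, the underside holds U = N(1 − f), ignoring division and death. A compound can therefore top the ranking merely by raising f.

The fallen cells number D = Nf, so U + D = N whatever f is. Measure D by counting the lower well's floor and its viable floating cells. Scale both floor and membrane field means by surface area/field area, then rank compounds on U + D relative to vehicle.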